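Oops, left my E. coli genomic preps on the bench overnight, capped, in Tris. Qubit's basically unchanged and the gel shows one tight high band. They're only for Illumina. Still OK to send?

Yes, send them. Clean genomic DNA is fine in Tris overnight at room temperature, and your checks back that up. Degradation would show as a smear running down the gel, whereas you have a tight high band and a steady Qubit reading. Illumina library preparation breaks the DNA into pieces of a few hundred bases anyway, so there's no need to re-extract.

Flick the tubes and spin them briefly to collect any condensation, then check that the volume and concentration meet the facility's requirements. Keep them at 4 °C if they're going within a week or so, or at -20 °C for longer.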